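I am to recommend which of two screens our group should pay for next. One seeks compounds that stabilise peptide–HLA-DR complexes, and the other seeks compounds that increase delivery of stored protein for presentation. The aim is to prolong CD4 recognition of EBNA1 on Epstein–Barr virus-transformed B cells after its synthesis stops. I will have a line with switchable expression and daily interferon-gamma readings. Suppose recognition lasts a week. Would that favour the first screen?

Persistence alone can't tell me, since replaced complexes look like durable ones. I need to clear the surface and watch it refill. In these lines, pH 3.1 citrate–phosphate for 20 minutes on ice strips both class II and class I epitopes without killing the cells, and class II display of EBNA1 rebounds substantially even after shutoff.

I'll first verify survival, disappearance and return for our epitope with expression on. Then I'll strip 48 hours after shutoff, neutralise, wash and reculture, fixing samples immediately and daily alongside unstripped controls. If recognition rebounds, I'll recommend the delivery screen.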